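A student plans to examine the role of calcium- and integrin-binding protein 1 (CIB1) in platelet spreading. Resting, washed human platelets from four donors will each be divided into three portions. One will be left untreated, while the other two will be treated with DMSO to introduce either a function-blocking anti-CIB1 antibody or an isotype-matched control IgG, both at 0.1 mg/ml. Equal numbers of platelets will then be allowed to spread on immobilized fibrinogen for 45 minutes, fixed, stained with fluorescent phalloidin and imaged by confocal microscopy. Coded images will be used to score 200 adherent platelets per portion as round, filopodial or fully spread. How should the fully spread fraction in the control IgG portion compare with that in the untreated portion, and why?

Platelets spread on immobilized fibrinogen when integrin αIIbβ3 binds it and signals inward, driving actin first into filopodia and then into lamellipodia. CIB1 binds the cytoplasmic tail of αIIb, which is why an antibody must enter the cell to interfere with it. The isotype control enters by the same route and at the same concentration, but does not recognize CIB1, so it should leave this pathway intact.

The control portion also differs from the untreated portion in having been exposed to DMSO, which can dampen platelet activation. Could that lower spreading by itself? It would have to cause lasting damage or remain at an inhibitory concentration throughout the assay. In a normal loading procedure, however, exposure is brief and the solvent is then diluted or washed away, and its inhibitory effect is largely reversible. Forty-five minutes also gives platelets time to make up a small initial delay. Because only adherent platelets are scored, minor cell losses during loading would not themselves lower the fraction.

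The fully spread fraction in the control IgG portion should therefore be about the same as in the untreated portion from the same donor, probably with most adherent platelets spread in both, because nonspecific IgG leaves CIB1 and integrin signaling functional.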